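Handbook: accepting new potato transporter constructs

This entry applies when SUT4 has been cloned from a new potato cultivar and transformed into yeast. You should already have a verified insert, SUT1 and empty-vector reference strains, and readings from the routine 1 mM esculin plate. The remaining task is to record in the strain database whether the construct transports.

The SUT4 label signals low affinity, so the routine plate may show nothing above background even for a good construct. Passing the SUT1 control does not exclude this.

1. Prepare 8 mM esculin in 25 mM citrate, pH 5, and confirm that it stays dissolved. The extra substrate matters most because it keeps more transporters occupied.
2. Include 1, 2 and 4 mM on first use. Evidence for 8 mM is slim and laboratories disagree, so verify it for your clone.
3. Pair every concentration with empty-vector cells, because background can increase too.
4. Shake cells in 200 µL for 60 minutes at 30 °C, then pellet and wash twice to remove free dye.
5. Read at 367 nm excitation and 454 nm emission, dividing by OD600 to correct for cell density.
6. Repeat with 20 mM sucrose, glucose or sorbitol separately. A partial drop that is clearly greatest with sucrose supports specificity.
7. Refer persistent negatives for radiolabelled sucrose uptake, since failure with esculin does not prove inactivity.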